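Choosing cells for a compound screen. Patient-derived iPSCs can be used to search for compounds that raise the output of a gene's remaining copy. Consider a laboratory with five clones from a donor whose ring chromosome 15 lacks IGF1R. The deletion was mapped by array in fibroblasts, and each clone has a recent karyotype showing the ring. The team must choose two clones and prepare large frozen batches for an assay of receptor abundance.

Most people would pick the clones with the highest proportion of ring-bearing metaphases and attach the donor's breakpoints to them. Yet a ring can be present in every spread and still have lost much of its content. Sister chromatid exchange produces dicentric or interlocked rings, which may break or be lost. Banding resolves the products poorly and sees only dividing cells. Neither stable fibroblasts nor a stable sister clone rules this out.

The essential measure is to test every batch at the passage that will be assayed.

1. Keep expansion short, although changes can appear by passage five. Take DNA from the same harvest as the assay cells and any RNA.
2. Run a copy-number array with SNP probes, and align the result with the donor's.
3. Calculate mean copy number from each segment's log2 ratio L as C = 2 × 2^L. Use known regions to gauge noise and compression. For a simple one-copy loss, the affected fraction is about 2 − C, so a C of 1.6 would imply loss in roughly 40% of cells.
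4. Accept one-copy or two-copy labels only within noise. Record intermediate values as measured, and list gains separately.
5. Read the heterozygosity track. Two copies of chromosome 15 that are homozygous throughout indicate that the normal homologue has doubled and replaced the ring. Such cells have two IGF1R copies and no longer suit this screen. Check the remaining chromosomes, especially 12 and 17.
6. Compare with metaphase counts. Markers suggest fragmentation, though their absence does not exclude it. The batch's array decides bulk dosage.

Choose batches that match the donor profile. Some rings last for dozens of passages, but too few have been followed to predict which will, so repeat the array after any further expansion.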